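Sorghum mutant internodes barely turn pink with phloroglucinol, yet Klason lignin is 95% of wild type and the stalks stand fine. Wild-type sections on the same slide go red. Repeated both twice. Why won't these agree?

Both results are probably right. Phloroglucinol mainly detects cinnamaldehyde end groups, a small fraction of lignin, whereas Klason weighs the whole acid-insoluble residue. Your mutant most likely has a near-normal amount of lignin with fewer of those groups, which fits the sturdy stalks.

- Altered composition is the best bet. Reduced COMT activity, as in bmr12, or a change in aldehyde supply is worth checking, although classic bmr mutants usually have less lignin too. CAD loss typically increases aldehydes, so it fits less well. Look for brown midribs and run a Mäule stain, where brown instead of red suggests fewer syringyl units.
- The samples may differ in tissue or maturity. Ground stalk is dominated by rind lignin, and a delayed mutant may stain weakly at the same age. Use adjacent pieces of one internode at a matched stage.
- Protein and ash, especially silica, can inflate grass Klason values. Use extracted walls, correct for both, and measure acid-soluble lignin too.

Start with Mäule staining and UV autofluorescence on adjacent sections. Similar fluorescence in walls that barely turn pink supports altered chemistry. Then send extracted walls for 2D HSQC NMR, which shows aldehyde end groups and unit composition together. Thioacidolysis is the alternative if you mainly need the S/G ratio or evidence of a COMT defect.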